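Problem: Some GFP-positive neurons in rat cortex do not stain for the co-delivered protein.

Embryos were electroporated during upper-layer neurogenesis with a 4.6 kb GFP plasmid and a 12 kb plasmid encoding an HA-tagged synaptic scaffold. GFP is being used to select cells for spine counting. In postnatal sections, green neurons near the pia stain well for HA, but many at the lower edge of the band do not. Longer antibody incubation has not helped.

The scaffold plasmid is more than twice as long as its marker. Small, supercoiled DNA appears to travel farther into the ventricular wall, reaching older cells that are already leaving and will settle deeper. Large DNA mainly reaches cells at the ventricular surface, whose later-born progeny settle nearest the pia. Your deep green cells may therefore lack the scaffold construct. Dilution of the larger plasmid would predict missing HA at the top instead.

Remedy: Lengthen the GFP plasmid to about 12 kb with inert DNA. Run both preparations uncut to confirm similar supercoiling, and handle them cold. Mix equal molar amounts, keeping total DNA at or below about 4 µg/µL. Matching molarity alone will leave the bias in place. In existing sections, confirm HA in every cell you score.

Check: This explanation is inferred from expression in limited mouse work, so pilot it in rats. Compare distances from the pia for the two labels within each brain. A size-matched fluorescent pair should show no offset, even with the fluorophores swapped.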